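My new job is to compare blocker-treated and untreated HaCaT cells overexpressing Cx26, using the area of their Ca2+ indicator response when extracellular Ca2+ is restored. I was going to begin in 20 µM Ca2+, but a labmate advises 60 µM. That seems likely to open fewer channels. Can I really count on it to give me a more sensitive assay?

Yes, in these cells I can. Beginning at 20 µM wipes out the broad wave after the early spike, and much of my area goes with it. Beginning at 60 µM keeps the wave and makes inhibition easier to see. That holds even though the mechanism is unsettled and 60 µM has not been shown to be the very best level. I will give both groups 15 minutes in 60 µM at room temperature, collect a baseline, bring Ca2+ to 2 mM, and integrate the next ten minutes.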